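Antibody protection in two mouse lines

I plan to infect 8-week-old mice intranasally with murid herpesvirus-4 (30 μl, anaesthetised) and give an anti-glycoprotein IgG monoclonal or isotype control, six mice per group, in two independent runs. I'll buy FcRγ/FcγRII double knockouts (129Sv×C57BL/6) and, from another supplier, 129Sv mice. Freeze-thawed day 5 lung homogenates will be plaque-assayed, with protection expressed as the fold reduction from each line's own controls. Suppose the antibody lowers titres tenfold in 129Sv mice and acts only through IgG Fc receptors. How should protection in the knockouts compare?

The prediction depends first on what the knockouts lack. Deleting the FcRγ chain disables the activating receptors FcγRI, FcγRIII and FcγRIV, and deleting FcγRII removes the inhibitory one. No classical IgG Fc receptor function remains. FcRn, which maintains antibody half-life, is independent of these genes, so the antibody should still circulate and reach the lung.

The lines also differ in background and supplier, which could affect viral replication and effector cell activity. However, each line is compared with its own isotype controls, so a baseline difference largely cancels. If control titres were, for illustration, threefold higher in the knockouts, an antibody with no effect would still give a ratio of one. To mimic receptor dependence, the mixed background would have to abolish a tenfold antibody effect by itself. That is unlikely, since both parental strains have competent Fc effector systems. Background might alter the size of protection in receptor-bearing mice, but it cannot restore a mechanism whose receptors are missing.

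Antibody carried into the homogenate could, in principle, neutralise virus after harvest and create apparent protection in both lines. That would require direct neutralising activity persisting after substantial dilution. An antibody that acts only through Fc receptors is a poor candidate for this, and the fibroblast plaque assay supplies no immune effector cells.

Protection should therefore be essentially absent in the knockouts. Their antibody-treated and isotype-treated groups should have similar day 5 titres, giving a fold reduction near one, against about ten in 129Sv mice. Absolute titres may differ between the lines without changing that reading. The appropriate comparison is the treatment-by-line interaction on log titres, which should be about one log.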